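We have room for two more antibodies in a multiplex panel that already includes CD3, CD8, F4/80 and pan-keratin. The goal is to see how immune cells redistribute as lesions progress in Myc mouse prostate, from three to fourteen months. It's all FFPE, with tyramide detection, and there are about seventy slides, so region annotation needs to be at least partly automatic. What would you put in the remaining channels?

I'd add keratin 5 and alpha smooth muscle actin (SMA), because pan-keratin finds epithelium but can't distinguish PIN from invasion. Gaps in the SMA sheath flag suspect borders, but in Myc mice pre-invasive cribriform PIN often loses nearly all its muscle while keeping some basal cells. SMA alone would therefore overcall invasion. Keratin 5 shows those basal cells, as does p63.

Keep the basal marker whatever you choose for the second channel. If you need another immune marker, move SMA to an adjacent section, at the cost of more manual annotation. Use FoxP3 for regulatory T cells, Ly6G for granulocytic infiltration, CD206 for macrophage phenotype, or CD19 if the H&E shows lymphoid aggregates. If separating normal glands from early PIN proves difficult, c-MYC is the better choice, as it marks the transgene-expressing epithelium.

In QuPath, train a pixel classifier for epithelium, basal cells, muscle, stroma and lumen on about ten slides spanning the ages. Use only DAPI, the keratins and SMA, so the immune markers don't define their own regions. Vessels and reactive fibroblasts also express SMA, so review candidate invasive foci against adjacent H&E, ideally with a pathologist. Reserve definite carcinoma for infiltrating glands with no basal cells, confirmed on another level because these can be sparse. Score small buds entering stroma separately as apparent microinvasion, even if their nuclei look blander than PIN. If automatic grading is unreliable, keep the automatic outlines and assign grades by hand. Report cell densities and distances from the epithelial edge by lobe and lesion type, with the mouse as the replicate. Age-matched wild types will help separate progression from ageing.

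Use rabbit or rat primaries to avoid mouse IgG background, with mouse-adsorbed detection for the rat ones. Titrate each singly, using benign glands as the keratin 5 control, and include a stripping control. Put SMA late in the sequence on a dimmer fluorophore. If you use FoxP3, give it a bright one and start with pH 9 retrieval. Before committing all seventy slides, pilot a young and an old prostate, plus an unstained section because secretions autofluoresce. Then mix ages across staining runs and include spleen in each.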